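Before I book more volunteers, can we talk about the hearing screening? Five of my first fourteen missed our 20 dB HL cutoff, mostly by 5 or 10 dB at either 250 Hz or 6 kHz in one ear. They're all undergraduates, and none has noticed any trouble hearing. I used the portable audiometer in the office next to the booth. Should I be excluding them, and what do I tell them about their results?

Don't exclude them yet. Office noise or a leaky cushion readily raises 250 Hz thresholds, and 6 kHz is sensitive to earphone placement. Keep booking, but screen in the booth.

1. Check the audiometer's calibration date and listen to both earphones, especially if the misses share a side.
2. Retest all five in the booth with the earphones refitted, after a day without loud noise and once any cold has cleared.
3. Apply your original cutoff to the retest, using the same rule for everyone.

Tell them, "One tone was just outside our study's strict limit. That often reflects room noise or headphone fit, so we'd like to repeat it. This isn't a diagnosis." If they miss again, give them their results and suggest a routine audiology appointment, following your ethics protocol.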